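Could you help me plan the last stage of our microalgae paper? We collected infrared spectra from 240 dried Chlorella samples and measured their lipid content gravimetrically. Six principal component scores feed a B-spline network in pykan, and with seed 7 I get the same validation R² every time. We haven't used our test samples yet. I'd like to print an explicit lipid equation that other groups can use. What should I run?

Equations like this arise when pykan replaces each learned spline with an elementary function and fits its constants. Tiny numerical differences can apparently redirect those choices, so your steady R² does not mean seed 7 will give the same equation twice.

Run around ten seeds. Repeat at least three, including the weakest and the one for publication, about six times apiece, both within a session and after restarting Python. Verify that the networks agree, and write each equation to disk straight away.

In every run, feed all calibration samples through the pruned network immediately before conversion to refresh its cached activations. Afterwards, jointly refit the constants for about 200 steps without the sparsity penalty.

Compare equation predictions e with network predictions n on validation samples, using fidelity = 1 − Σ(e − n)²/Σ(n − mean(n))². Discard and count those under roughly 0.5, a tentative limit, then choose by lipid accuracy and length before testing.

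Publish the coefficients, seed and test score, plus separate within-seed and between-seed medians, ranges and failure counts. Also try training with Chebyshev edges, which need no conversion.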